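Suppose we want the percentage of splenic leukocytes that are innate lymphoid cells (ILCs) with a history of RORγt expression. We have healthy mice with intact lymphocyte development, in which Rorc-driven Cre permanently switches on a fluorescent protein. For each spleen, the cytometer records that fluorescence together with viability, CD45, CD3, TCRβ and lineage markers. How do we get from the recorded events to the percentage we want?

Most people would count reporter-positive cells lacking CD3 and TCRβ. Consider what enters that gate. αβ T cells express RORγt in the thymus and stay labelled. Let T be their frequency, I the true ILC frequency and p the proportion of T cells that appear receptor-negative. The apparent frequency is

A = I + pT.

Because CD3 and TCRβ are downregulated together, staining both does not provide two independent filters. If T were 200 times I, a leak of just 1% would triple the estimate.

We therefore need a marker that persists when the receptor falls, and CD5 does. Stain it separately, gate live, single, CD45-positive, lineage-negative, CD3-negative, TCRβ-negative, reporter-positive cells, and find their CD5-positive fraction, f. A fluorescence-minus-one control and the sample's T cells define the boundary. Then f ≈ pT/A, giving

I ≈ A × (1 − f).

Expect f to be roughly 0.4–0.8, but the evidence is limited, so measure it per animal and show the plot. The derivation assumes that these ILCs lack CD5, which you can check in RAG-deficient reporter mice.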